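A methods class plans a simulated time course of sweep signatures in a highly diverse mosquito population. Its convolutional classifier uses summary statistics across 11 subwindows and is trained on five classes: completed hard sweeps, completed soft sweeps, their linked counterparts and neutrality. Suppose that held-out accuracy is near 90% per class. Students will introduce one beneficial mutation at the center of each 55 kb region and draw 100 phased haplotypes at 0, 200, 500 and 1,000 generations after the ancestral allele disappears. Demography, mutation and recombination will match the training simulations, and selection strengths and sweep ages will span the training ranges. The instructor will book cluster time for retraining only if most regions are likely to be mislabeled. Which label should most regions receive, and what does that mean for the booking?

We start with one beneficial mutation and sample only after the ancestral allele has gone, so the true class is a completed hard sweep. What matters for the booking is whether something would make the classifier call most of these regions otherwise.

High diversity makes us think of soft sweeps, because large populations can adapt from standing variation or repeated mutation. Here, though, every selected copy descends from the single one introduced. Rich background diversity should, if anything, make the resulting trough easier to see.

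Recombination lets several haplotypes escape on the flanks of a hard sweep, which can look soft. But our selected site lies in the central subwindow, the linked classes cover off-center sweeps, and recombination matches training. Likewise, a very strong sweep could flatten diversity across all 55 kb and erase the contrast among subwindows, but our selection strengths are those on which the classifier already performs well.

Time is the most serious candidate. After fixation, mutation restores variation and recombination breaks up the dominant haplotype, so an aging hard sweep can resemble a soft one or eventually neutrality. That could mislead a network trained only on fresh sweeps. Ours was trained across the ages being sampled, with the same demography and mutation rate, so that decay is already reflected in its roughly 90% accuracy on hard sweeps.

That figure is an average, and we may do worse on the oldest or weakest sweeps. Still, with ages and strengths spread across the training ranges, we have no reason to expect those errors to become the majority.

We should expect most regions to be labeled completed hard sweeps, and we can be highly confident of that, though less sure of the exact percentage at each time point. The instructor should not book cluster time for retraining.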